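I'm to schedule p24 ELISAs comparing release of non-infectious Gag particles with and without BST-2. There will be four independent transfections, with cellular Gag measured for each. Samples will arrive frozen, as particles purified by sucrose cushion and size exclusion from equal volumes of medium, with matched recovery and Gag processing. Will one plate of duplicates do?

Transfection efficiency could vary, but I can normalise to cellular Gag.

I am equating a total with one contributor, as people do when they credit all free DNA in a gel shift to release from a protein, though some merely escaped precipitation. That error needs a second source. In clarified medium, free p24 probably supplies one, so 5–8-fold can stand for roughly 20–40-fold in particles. Reports conflict, and anyone assaying medium should check, treating their ratio as a probable minimum.

My samples, however, will already have been separated from soluble protein. One plate will do. I'll run all eight in duplicate at two dilutions beside the standards, and report the four normalised ratios as usual.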